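A neuroscientist would naturally assume that a calcium indicator simply watches neurons fire. In the mouse dentate gyrus, however, strong expression of a slow indicator raises excitability and can cause seizures that early and final checks miss. An observing tool can alter living cells while everything appears well.

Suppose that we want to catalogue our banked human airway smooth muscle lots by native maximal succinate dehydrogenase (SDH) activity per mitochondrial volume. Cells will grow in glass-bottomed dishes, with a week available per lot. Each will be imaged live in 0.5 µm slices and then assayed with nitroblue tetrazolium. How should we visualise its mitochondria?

Whatever we choose will touch the working structure before its performance is recorded, and so may change it. Our label is to SDH what the indicator is to firing, although here the known error is downward and could make sound lots look deficient. Neuroscientists can dilute their indicator, but we have no established safe dye dose.

MitoTracker Green at 200 nM for 15 minutes lowers maximal SDH activity, despite extensive washing and an artificial electron carrier. Use matrix-targeted GFP, which does not detectably do so.

1. Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C.
2. Wash, and withdraw serum for 48 hours.
3. Image and assay evenly labelled, non-overlapping cells.
4. Check their rates against unlabelled controls, using 20–30 cells per group.
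5. Use GFP for every lot, because its volume densities exceed those from MitoTracker Red.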